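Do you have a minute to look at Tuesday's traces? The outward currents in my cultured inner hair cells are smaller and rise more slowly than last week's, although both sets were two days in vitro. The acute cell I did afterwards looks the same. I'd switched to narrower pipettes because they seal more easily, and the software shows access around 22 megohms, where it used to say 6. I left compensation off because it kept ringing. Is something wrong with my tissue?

Your tissue is probably fine. The likeliest cause is 22 megohms of uncompensated series resistance, especially as the acute cell looks the same.

Inner hair cell outward currents are large, and each nanoamp now costs you 22 mV of command voltage, compared with 6 mV before. At 3 nA, the membrane is 66 mV short of where you think it is, so fewer channels open and they open more slowly. For a 10 pF cell, the clamp time constant has also gone from about 60 to 220 microseconds.

For the next session, I'd do the following:

1. Go back to the wider pipettes, around 2 to 3 megohms in the bath. Light fire polishing and a well cleaned cell surface will help them seal.
2. Aim for access below 10 megohms. If it climbs, try brief, gentle suction, and reject cells that drift by more than about 20 percent.
3. Cancel pipette capacitance before break-in, then set whole-cell capacitance and series resistance carefully, since errors here commonly cause ringing. Keeping the bath shallow and coating the shank with wax or Sylgard also helps.
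4. Raise compensation slowly towards 70 to 80 percent. If it rings, back off or lengthen the lag. A stable 60 percent is well worth having.

The quickest check is to record one culture with both pipette types. If size and speed return with low access, you have your answer. If currents stay small with good access and compensation, make fresh internal solution and check its pH and osmolarity. Then compare an acute cell of matching age and cochlear position, since the fast BK current only appears around hearing onset, at about P12 in mice.

I'd leave Tuesday's cells out of amplitude and kinetic comparisons. You can correct steady-state voltages by subtracting current times series resistance, but that won't recover the true activation time course.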